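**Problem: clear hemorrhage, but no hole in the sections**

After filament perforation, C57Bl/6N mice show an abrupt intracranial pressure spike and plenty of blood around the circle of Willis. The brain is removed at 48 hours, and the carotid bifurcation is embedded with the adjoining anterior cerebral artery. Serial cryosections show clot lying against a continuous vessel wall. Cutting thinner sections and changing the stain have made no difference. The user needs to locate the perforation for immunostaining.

**Likely cause:** The tear is probably outside the block. In this strain, filaments seem mostly to pierce the internal carotid shortly after it enters the skull, where it bends sharply. That segment is easily left behind when the brain is lifted. Expect bifurcation samples to miss most tears, however finely they are cut.

**Main fix:** Start the specimen at the carotid canal. If you kept the skull bases, examine their arterial stumps now.

**Procedure for the next batch:**

1. Check your own setup in a few freshly euthanized mice. Push the usual filament about 2 mm past resistance and do not withdraw it, as the hole alone is barely visible. Do not take resistance as proof of reaching the bifurcation. It may come from the bend, or never occur.
2. Cut along the sides of the skull from the foramen magnum and take off the calvarium. Loosen the brain from the base with light pressure on the cerebellum.
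3. Track the filament outward from the canal and note its exit. Snip it before taking the brain out.
4. In experimental animals, bring the canal's inner opening into view and sever the carotid flush with it. Even a short remnant could hold the tear.
5. Free the whole intracranial carotid along with a stub of middle cerebral artery and the proximal anterior cerebral artery. This covers the mice that perforate farther on.
6. Work through the block from its canal end until you find a breach flanked by undamaged vessel.

**If it still fails:** When there is no breach, or it runs into the cut edge, go back to the stump. For repeated failures, consider decalcifying the skull base with the artery attached.

**Cautions:** This advice has a small evidence base, and the cutting points have not been validated by histology. The bend's role is unproven. The site probably shifts with strain or filament size, so repeat steps 1–3 after changing either.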